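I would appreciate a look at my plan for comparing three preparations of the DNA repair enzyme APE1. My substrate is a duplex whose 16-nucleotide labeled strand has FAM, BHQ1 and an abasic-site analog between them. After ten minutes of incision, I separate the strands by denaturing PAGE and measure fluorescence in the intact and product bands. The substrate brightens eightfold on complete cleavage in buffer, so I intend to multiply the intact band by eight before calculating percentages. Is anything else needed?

Scaling the intact band by its solution quenching is the natural approach, but it assumes that BHQ1 works equally well after electrophoresis. Most of that quenching can be lost in a denaturing gel, and an uncut strand can then be over half as bright as a cut one. Calculating a factor from dye spacing misses this too. If the true ratio were 2, your multiplier would report a half-incised sample as 20% incised.

Replace the eight with a measured value. Digest one portion of substrate to completion and load it beside an equimolar untreated portion, along with an inactive-enzyme control. Scan before any stain, subtract background, and set f equal to the product standard's intensity over the untreated standard's. For each preparation, the incised fraction is product/(product + f × intact). Keep f even if it is modest, since raw band fractions would run somewhat high.

The denominator should hold steady across equal loads. The loss of quenching probably reflects chemical modification of BHQ1, but it is thinly documented, so rely on your standards and repeat them if you change the gel protocol.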